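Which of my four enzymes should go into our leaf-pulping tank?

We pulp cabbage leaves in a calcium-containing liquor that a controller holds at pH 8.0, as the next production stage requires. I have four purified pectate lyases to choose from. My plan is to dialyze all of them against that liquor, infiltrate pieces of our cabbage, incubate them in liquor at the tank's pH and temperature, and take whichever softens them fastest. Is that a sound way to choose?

Yes, it is. A common buffer misleads when you want to know what each enzyme can do at its best, because those with distant pH optima are underrated. That question calls for activity profiles and a separate buffer for each candidate. Your tank, however, is held at pH 8.0, and you are testing there on the real material. An enzyme that only excels at pH 5 would be a poor choice for you, and your test will rightly say so.

Go ahead as follows.

1. Dialyze all four against the same batch of liquor, and keep the final dialysate.
2. Spin out any precipitate, then measure protein again. Confirm activity by following polygalacturonate cleavage at 235 nm in clean buffer at pH 8.0 with calcium.
3. Bring the samples to one concentration between 0.3 and 0.5 mg/mL, with calcium at the tank's level.
4. Cut comparable pieces from several leaves, and spread each leaf's pieces across the treatments. Infiltrate them with enzyme, dialysate alone, or inactivated enzyme.
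5. Incubate the treatments in separate vessels at tank temperature, checking that they stay at pH 8.0.
6. Score at about five hours and at your usual tank residence time. Compare softness with the controls, and do not count discoloration as pulping.
7. If several enzymes turn everything to mush, dilute them equally and repeat. If one does nothing, assay it again to make sure the preparation did not die during handling.

Choose the enzyme that reliably softens the cabbage fastest, and record it as the best of the four in your liquor at pH 8.0.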